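Dear student,

Seeing intestinal cells tolerate a large dose of plant extract, you might declare smaller doses safe. Yet with some ethanol extracts, it is the smaller doses that make membranes leak. The harmful ingredients possibly precipitate when concentrated, and so never reach the cells.

Likewise, someone counting peptides as they interrupt the current through a tiny pore might add more to speed things up. Usable counts can fall instead, as the pore stays blocked, perhaps by sticking or paired molecules. In neither case does the amount supplied tell you the amount at work.

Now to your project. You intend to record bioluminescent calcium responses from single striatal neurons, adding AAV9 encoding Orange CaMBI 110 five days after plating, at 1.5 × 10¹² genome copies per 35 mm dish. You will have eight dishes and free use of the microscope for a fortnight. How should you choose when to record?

In choosing a day you are choosing a concentration, and beyond some point a sticky substance may become less available. Your accumulating sensor resembles the extract, with dimness possible at either extreme. If you read every dim dish as too young, you could wait until all eight were useless.

Overexpressed CaMBI forms fluorescent puncta, and such cells give scant bioluminescence and don't respond. Aim for day 4 after transduction, as day 5 can already be too late. Those dates rest on little evidence, so look at high magnification daily from day 3. Record when fluorescence is diffuse and a sister dish brightens with 30 mM potassium. If light is weak, look before waiting. Faint, smooth cells may need another day, but speckled ones call for a fresh culture imaged earlier, or a trial with less virus.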